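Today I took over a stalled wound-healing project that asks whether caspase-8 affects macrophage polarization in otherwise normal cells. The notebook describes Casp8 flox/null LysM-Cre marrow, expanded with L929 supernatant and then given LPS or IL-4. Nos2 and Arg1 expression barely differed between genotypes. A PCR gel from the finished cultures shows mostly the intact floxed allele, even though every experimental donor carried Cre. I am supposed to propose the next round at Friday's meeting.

These may be the cells Cre missed. With only one copy to excise, progenitors could lose caspase-8 while they still depend on it and die. Two floxed copies might let them mature first.

I will propose flox/flox LysM-Cre donors, with 100 ng/mL recombinant M-CSF replacing the supernatant. I will leave necroptosis intact, because rescue may be unnecessary and could mask the phenotype.

Since the mechanism is unproven and labs' findings conflict, I will first check cell recovery, excision and protein loss against Cre-negative flox/flox littermates.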